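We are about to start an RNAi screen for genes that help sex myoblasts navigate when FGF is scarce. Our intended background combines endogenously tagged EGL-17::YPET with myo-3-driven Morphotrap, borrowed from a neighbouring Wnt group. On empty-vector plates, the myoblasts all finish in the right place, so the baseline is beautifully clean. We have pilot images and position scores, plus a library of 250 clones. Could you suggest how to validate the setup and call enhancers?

Your screen depends on FGF really being scarce, and that clean baseline may mean the supply is untouched. Morphotrap can fail to capture EGL-17::YPET although it works for Wnt. Unless your pilot images show ligand collecting on muscle, rebuild the background before using the library.

Start by expressing the receptor itself in body wall muscle, using Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The isoform matters, because EGL-17 needs 5A and the other FGF, LET-756, uses 5B. Integrate a single copy at a safe harbour with Cas9 and a self-excising cassette. Cross it to your ligand strain, adding Phlh-8>2x mTurquoise2::PH for cell outlines.

Then establish capture on a spinning disk microscope. Subtract gut autofluorescence using a background channel with 445 nm excitation and emission near 642 nm. You want to see ligand on muscles close to the source with the sink and none without it. The tag should not matter to the receptor, but confirm this with yours. Examine the muscles too, since the receptor could signal or bind other ligands.

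Establish your new baseline by scoring both myoblasts after migration, staged by the gonad or vulva. Correct cells centre over the uterine cells and P6.p. Expect around half to be misplaced, mainly posteriorly and occasionally dorsoventrally.

Finally, demonstrate depletion. Measure ligand within myoblast outlines in z-projections, ideally with a photon-counting camera. Restrict both genotypes to correctly positioned cells so that distance cannot explain a difference, and compare matched stages by Mann–Whitney test. Signal should be lower at both the one-cell and eight-cell stages.

You can then screen each clone with and without the sink, alongside empty-vector controls. A candidate enhancer should raise misplacement above the sink baseline by more than its effect alone would predict. Allow enough animals to detect a rise from about half, and remember that this assay does not address adult muscle patterning.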